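A tube containing only DNA extraction reagents can yield sequences from methane-producing archaea. Groundwater surveys often screen for contamination using lists drawn mainly from bacteria, so these sequences pass as residents. A test built around one form of its target can report nothing when another form is present.

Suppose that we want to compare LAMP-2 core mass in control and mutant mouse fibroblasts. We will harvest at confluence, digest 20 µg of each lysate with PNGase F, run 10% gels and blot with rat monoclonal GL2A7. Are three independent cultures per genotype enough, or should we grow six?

Before counting cultures, notice that we alter the target and keep the detector. The antibody, like the list, is trusted for familiar material, and stripped LAMP-2 may escape it as archaea escape the filter. Here the omission would leave us nothing to measure, however many cultures we grew.

GL2A7 can lose its mouse LAMP-2 signal after PNGase F, giving a blank lane instead of a band at 40–50 kDa, probably because its binding site depends on glycosylation. Laboratories' results are mixed, so test one lysate first. Run the digest beside an identically treated, enzyme-free mock, and also probe LAMP-1 with C54H11. A normal mock and shifted LAMP-1 would point to lost recognition as the reason for a blank. In that event, validate a LAMP-2 cytoplasmic-tail antibody on the digest, checking isoform specificity, and choose the replicate number from the variation measured with that antibody.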